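The ALPS index is meant to gauge water movement along brain vessels from MRI scans. I read that nerve fibres crossing in the same direction add to the signal, so a brain with more crossings scores higher without any extra movement along its vessels.

Leaf reflectance indices are meant to gauge water content. Yet a wheat leaf can read wetter from below than from above, probably because tissue structure also affects the infrared light returned. The first number, and perhaps the second, passes off a difference in arrangement as a difference in the quantity of interest.

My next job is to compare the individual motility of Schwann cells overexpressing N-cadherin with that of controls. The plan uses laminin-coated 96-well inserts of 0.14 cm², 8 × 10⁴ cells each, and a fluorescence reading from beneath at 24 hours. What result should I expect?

Arrangement could enter my number too. Fluorescence is my index, and attachment between cells is my equivalent of fibre crossings or leaf structure. The membrane will be about full, and N-cadherin joins cells together, so I suspect the overexpressers will linger on top and read low, whatever their speed. L1CAM's apparent effect can flip under such conditions in prostate cells, probably through adhesion, though I can't assume that here.

I can't mask the affected regions as an imager would, so I must limit contact from the start. The sparse dose of 2 × 10⁴ per 24-well insert scales to about 8,500 cells on mine. I'll run that beside 8 × 10⁴, inspect both lines at 4, 8 and 16 hours, and stop at the first measurable signal. If the ratios differ, the sparse one is my better estimate.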